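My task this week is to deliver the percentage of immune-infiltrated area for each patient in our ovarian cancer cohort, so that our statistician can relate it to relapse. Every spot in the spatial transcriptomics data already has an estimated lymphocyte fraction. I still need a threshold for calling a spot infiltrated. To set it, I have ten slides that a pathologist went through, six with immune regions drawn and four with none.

The natural first move is to treat the four empty slides as negative controls and raise the threshold until hardly any of their spots pass. But a slide with no drawing can still hold a dense infiltrate. I would be tuning away real lymphocytes and understating infiltration across the cohort, while a better threshold appeared to perform worse.

So the disagreements need checking on all ten slides. My candidates will be undrawn spots whose fractions exceed their slide's third quartile by over 1.5 times the interquartile range. They go into one shuffled stack of spot-sized crops with as many random spots and some drawn positives. A different pathologist, told neither origin nor estimate, rates infiltration as low, middle or high. We'll agree on the positive grade first.

Candidates that outrank random crops in a one-sided rank-sum test and resemble the positives would point to missed regions. Random-looking grades would suggest spurious signal. I'll correct only reviewed spots, then send the statistician percentages from thresholds fitted with original labels, corrected labels and disputed spots left out.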